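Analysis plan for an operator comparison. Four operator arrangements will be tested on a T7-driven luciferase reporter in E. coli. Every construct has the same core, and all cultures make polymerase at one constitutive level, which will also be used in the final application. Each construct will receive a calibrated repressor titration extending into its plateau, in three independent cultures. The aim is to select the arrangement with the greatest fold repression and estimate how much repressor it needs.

Model choice. We will use a standard Hill repression curve with a free floor for each construct. Such floors fail when reused with a different T7 core or polymerase supply. The reason is that leak at saturating repressor equals δT/K_A, where δ depends on the repressor and operators, T is polymerase level and K_A is the core's activation constant. In this study, T and K_A are the same throughout testing and use. Each construct's leak is therefore a constant, and its fitted floor captures it fully.

1. We will normalize steady-state luminescence to cell density and measure every construct in a polymerase-free host. This will reveal any host promoter created by an operator or its junction with the core. Affected constructs will be redesigned or reported with that activity included.

2. We will confirm from the calibration that repressor continues to increase across each plateau, since saturation of the inducible cassette could otherwise pass for maximal repression.

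3. For each arrangement, we will fit G = F + A/[1 + (R/K)^n]. Here R is repressor level, F is the floor, A is the repressible amplitude, K is the midpoint and n is the steepness. All four parameters may differ between arrangements.

4. Fitting and residual checks will use log output, so errors at the dim end remain visible.

5. We will calculate maximal fold repression as (F + A)/F. Uncertainty will come from the variation among fits to independent cultures, and arrangements that cannot be distinguished will be reported as tied.

6. For the selected arrangement, the repressor needed to remove 95% of the repressible signal will be calculated as R = K × 19^(1/n). We will confirm this setting in fresh cultures.

The report will state the core and polymerase level to which these estimates apply.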